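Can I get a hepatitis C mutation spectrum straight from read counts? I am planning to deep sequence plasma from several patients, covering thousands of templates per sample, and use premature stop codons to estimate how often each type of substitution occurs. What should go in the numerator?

Matching stops can be copies of one mutation or independent events. Among tens of acute hepatitis C genomes, one origin is likely, so repeats count once per patient. That rule has not been established at your depth.

First rate editing sites separately, since stops recur independently there, as with APOBEC3 in HIV-1 cellular DNA. Elsewhere, calculate expected copies as templates sequenced times that substitution's typical rate. Count a repeat once if it greatly exceeds this and occurs in only one patient. Analyse other repeats separately, and merge those or edited ones only with evidence of common descent.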